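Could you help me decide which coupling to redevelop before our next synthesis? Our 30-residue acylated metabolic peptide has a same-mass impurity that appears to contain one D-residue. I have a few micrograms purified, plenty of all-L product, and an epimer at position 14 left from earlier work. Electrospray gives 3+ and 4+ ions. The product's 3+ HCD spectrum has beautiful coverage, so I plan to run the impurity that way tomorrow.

Choosing the coupling depends on locating the inversion, and tomorrow's plan could use up the impurity without doing so. Epimers have identical fragment masses, so you need intensity differences. A 3+ precursor can fragment beautifully while hiding the site, even though its less mobile protons sound advantageous. For a peptide like yours, I would expect to use 4+.

1. Settle the charge before touching the impurity. Run steps 2 to 5 on your position 14 epimer and the product at both charges. Look for a gain around y16²⁺ or y15²⁺, and keep the charge that shows it. This matters because the preference is unexplained and rests on one peptide and one instrument.

2. Begin at 20% normalised collision energy. Try 15–30% and choose the best contrast between the standards, even if it gives less signal. Expect differences to fade near 40%.

3. Acquire about twenty spectra per sample under identical conditions, including an independent product run.

4. Match b and y ions within 10 ppm, keeping fragment charges separate. Divide each intensity by the total matched intensity in its spectrum.

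5. For every y²⁺ ion, subtract the product's mean from the sample's mean and apply a t-test. Plot the differences along the sequence. The two product runs should differ by almost nothing.

6. Now measure the impurity with those settings and find its strongest significant increase. For y(n), the candidates are residues 30 − n and 29 − n. A gain at y12²⁺, for example, would point to 17 or 18. Allow about three residues because the offset varies.

7. Synthesise the candidate epimers, and compare their spectra and retention times with the impurity's. Redevelop the coupling of the residue that matches.

Keep the fraction pure, since all-L carryover weakens the change. If the profile is flat, do not clear any coupling. Expect this approach to see only roughly the middle third of the chain.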